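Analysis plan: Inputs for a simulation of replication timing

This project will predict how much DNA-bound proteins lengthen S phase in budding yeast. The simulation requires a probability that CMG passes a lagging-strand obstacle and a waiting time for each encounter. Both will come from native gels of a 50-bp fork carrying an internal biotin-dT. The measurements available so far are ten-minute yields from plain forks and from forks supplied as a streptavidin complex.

The existing yield ratio will not serve as the passage probability. An obstacle attached in advance can depress yield about twofold, probably through poorer loading, and the simulation would wrongly charge that penalty at every encounter.

Parameters will instead come from reactions assembled in three stages. CMG will load on unoccupied forks in 0.1 mM ATPγS, traptavidin will be added to saturation, and unwinding will begin with 2.5 mM ATP, excess biotin and single-stranded competitor. Because the loading mechanism is inferred, obstacle-first and obstacle-free series will run concurrently.

Attachment stability will be accepted only after an enzyme-free biotin challenge of the duplex over the full time course at assay temperature. Single-stranded controls will not qualify, because streptavidin persists there while dissociating from standard biotin-dT in duplexes. Substantial loss will prompt a change to a PEG4 spacer.

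Passage will be estimated as the plateau fraction of labeled strand released with protein attached, divided by the plateau fraction unwound without an obstacle. Waiting time will be estimated from the lag between those curves. Any lag will trigger a melting comparison before it is described as steric.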